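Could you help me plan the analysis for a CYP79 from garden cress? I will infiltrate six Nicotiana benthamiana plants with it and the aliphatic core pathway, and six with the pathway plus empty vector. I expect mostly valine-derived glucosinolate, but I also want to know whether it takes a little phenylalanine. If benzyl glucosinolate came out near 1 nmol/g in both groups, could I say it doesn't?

No, that reading would leave phenylalanine unresolved. With this pathway, leaves lacking a CYP79 make roughly that much benzyl glucosinolate, but it becomes undetectable when CYP79D2 is added. Your enzyme could likewise remove the background while making a trace of its own.

Add six plants with CYP79D2, which does not use phenylalanine. Give all three groups the same downstream strains at the same doses, and measure every product with detection limits well below the background. Report the three sets of values unsubtracted, stating that you used the aliphatic core pathway.

A significant excess over empty vector would show that your enzyme increases benzyl glucosinolate. Near background, give its contribution as max(0, M − B) to M, where M is the candidate mean and B the empty-vector mean. That ignores sampling error and assumes the enzyme does not raise host production. Your supposed reading would give 0 to 1 nmol/g.

Since phenylalanine matters to you, follow such a tie with a direct assay, starting with oxime formation in microsomes given phenylalanine alone.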